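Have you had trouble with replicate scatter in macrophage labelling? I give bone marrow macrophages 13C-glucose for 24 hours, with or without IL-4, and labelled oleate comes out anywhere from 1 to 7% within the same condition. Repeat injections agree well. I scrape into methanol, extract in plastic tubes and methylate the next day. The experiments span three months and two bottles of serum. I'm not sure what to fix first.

Start by plotting the results by experiment date and serum bottle. If wells from the same day agree, my best bet is the culture conditions, since serum supplies unlabelled oleate, suppresses synthesis and affects differentiation. Use one lot throughout, with a fixed M-CSF dose, plating density and labelling day, such as day seven. Label in dialysed serum, and compare IL-4 with control within each mouse.

If wells from the same day disagree, suspect variable unlabelled oleate entering at harvest. Residual medium is one source, so wash three times with cold PBS. Plastic is another, as it can shed fatty acids and oleamide, which may become methyl oleate during derivatisation. Switch to glass with PTFE-lined caps, add a C17:0 standard at harvest and store extracts under nitrogen at minus 80 °C. Your repeat injections make the instrument an unlikely culprit.

To check, split one pooled labelled lysate into six, process three in plastic and three in glass, and include blanks for both, plus a cell-free well given medium and washed normally. A steady amount of labelled oleate with a fluctuating total indicates contamination, while agreement among the splits points back to culture or washing.

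If scatter persists, label for 48 hours and examine palmitate alongside oleate. Palmitate labels sooner, and steady palmitate with variable oleate would suggest differences in desaturation or oleate uptake.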